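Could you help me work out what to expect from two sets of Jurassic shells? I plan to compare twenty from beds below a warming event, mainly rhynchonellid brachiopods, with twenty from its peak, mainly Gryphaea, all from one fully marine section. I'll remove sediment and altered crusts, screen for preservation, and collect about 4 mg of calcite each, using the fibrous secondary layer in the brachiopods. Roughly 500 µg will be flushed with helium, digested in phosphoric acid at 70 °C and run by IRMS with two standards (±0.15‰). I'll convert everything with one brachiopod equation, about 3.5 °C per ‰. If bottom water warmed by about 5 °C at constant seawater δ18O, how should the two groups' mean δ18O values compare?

Let's put the signal on the board first. Calcite takes up relatively less oxygen-18 in warmer water, so 5 °C divided by 3.5 °C per ‰ gives us a fall of about 1.4‰. Now we ask what else differs between the groups.

The obvious thing is the animal. We switch from brachiopods to oysters just as the temperature changes, so any biological offset between them goes straight into our difference, however many shells we run. To erase the signal, Gryphaea would have to be about 1.4‰ heavier than a brachiopod in the same water. But oyster calcite and the fibrous secondary layer of rhynchonellids both generally form near isotopic equilibrium, and we are avoiding the brachiopod primary layer, where large offsets occur. Oysters may also favour a growing season, but sampling across several growth increments helps, and seasonality is muted in deeper shelf water. A rough allowance for these differences is a few tenths of a per mil, or about 1 °C.

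Then we have the shared calibration. Both materials are low-magnesium calcite, so acid fractionation at 70 °C is effectively the same and cancels. The equation's intercept also drops out, apart from the biological offset we just considered. Its slope matters a little: if the true sensitivity were nearer 4.3 °C per ‰, as in common calcite equations, we would see about 1.2‰ and read it as roughly 4 °C. That trims the estimate without threatening the result.

So we should expect the peak-warming shells to average about 1.4‰ lower than the earlier ones, give or take a few tenths. If the lower group averaged −1.0‰, the upper would be near −2.4‰, a gap far beyond our ±0.15‰ precision. Wherever both animals occur in one bed, we can measure their offset to tighten the estimate, but the comparison is sound as planned.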